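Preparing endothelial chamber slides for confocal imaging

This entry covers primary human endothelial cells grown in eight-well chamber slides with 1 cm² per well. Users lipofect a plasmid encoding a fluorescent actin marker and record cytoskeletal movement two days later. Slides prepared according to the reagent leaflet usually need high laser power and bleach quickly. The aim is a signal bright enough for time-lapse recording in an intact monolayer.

Plasmid sensing through cGAS–STING and TBK1/IKKε probably limits brightness, so inhibit these kinases temporarily instead of adding DNA.

1. Seed 20,000 cells per chamber in complete medium a day ahead, for 80–90% confluence.
2. Mix 50 ng DNA (2.5 µg per million cells) and 0.1 µL P3000 in 25 µL Opti-MEM. Combine with 0.375 µL Lipofectamine 3000 in another 25 µL for 10 minutes.
3. Add MRT67307 to 5 µM final, then the complexes, so inhibition begins as DNA arrives.
4. Rinse by 4 hours to limit toxicity. **Replenish the 5 µM inhibitor**, because brief exposure fails.
5. Wash it out at 24 hours, since longer treatment adds nothing. Image at 48 hours.
6. Treat control-vector chambers identically, and check normal localization and stimulus responses.

Expect severalfold more protein. This rests mainly on bulk blots, so count positive cells and check health. For new donors, titrate 0–5 µM at 50 and 100 ng. Verify signaling recovery before studying inflammation, autophagy or metabolism.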